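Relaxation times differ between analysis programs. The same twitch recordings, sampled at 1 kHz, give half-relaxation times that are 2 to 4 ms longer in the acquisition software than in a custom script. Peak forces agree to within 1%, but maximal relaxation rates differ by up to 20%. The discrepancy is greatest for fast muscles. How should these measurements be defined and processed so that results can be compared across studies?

Define half-relaxation time as the interval from peak twitch force to the point where active force has fallen to 50%, and maximal relaxation rate as the most negative slope over a stated time window. Then process all raw recordings through one pipeline. Your pattern most likely reflects different smoothing or differentiation, which barely changes peak force but flattens rapid slopes, especially in fast muscle. Different timing rules may account for much of the 2 to 4 ms offset.

Subtract the mean baseline over about 50 ms before the stimulus, specify how a flat peak is timed, and interpolate the 50% crossing between samples. At 1 kHz, taking the first sample below threshold adds up to 1 ms, so that alone cannot explain the discrepancy. Check that both programs start timing at the peak and use active force, because halving total force lengthens the result.

A reasonable starting point is a zero-phase low-pass filter at about 200 Hz followed by a central difference. A Savitzky-Golay derivative over five to seven samples is a good alternative. Vary the cutoff or window on your fastest twitches and confirm that the results change by only a few percent. Unsmoothed differences exaggerate maximal rates by picking out noise, whereas wide windows underestimate them, so either program could be biased.

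To locate the disagreement, overlay each program's baseline, peak time and half-force crossing on the same twitch, with smoothing off where possible. Then run a synthetic twitch with known values through both, with and without realistic noise. If the acquisition software cannot import data, increase the smoothing in your script and see whether it reproduces that software's output.

Report the definitions, sampling rate, hardware and software filters, derivative window, muscle length and temperature, which strongly affects relaxation. Give rates both in absolute units and divided by peak active force, and share the script. Your existing recordings should be adequate, but 5 to 10 kHz will improve future timing estimates.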